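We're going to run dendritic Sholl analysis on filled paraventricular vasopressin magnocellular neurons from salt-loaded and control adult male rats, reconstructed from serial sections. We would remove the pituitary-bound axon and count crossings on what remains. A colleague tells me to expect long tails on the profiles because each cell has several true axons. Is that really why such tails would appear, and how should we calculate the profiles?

That explanation is only possible. These cells can have several axon-like processes, but some might be beaded dendrites or early branches of one axon.

Tracer enters processes regardless of identity, so crossings at each radius sum to N = D + M + C + X + U: dendrites, main axons, collaterals, additional axon-like processes and ambiguous short beaded ones. Removing M and C still leaves D + X + U.

Therefore, classify each process over its entire length. Assign separately arising fibers to X if they run far untapered, branch extensively as thin beaded strands, or contain vesicular glutamate transporter 2. Compare groups using D and D + U, and plot X separately.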